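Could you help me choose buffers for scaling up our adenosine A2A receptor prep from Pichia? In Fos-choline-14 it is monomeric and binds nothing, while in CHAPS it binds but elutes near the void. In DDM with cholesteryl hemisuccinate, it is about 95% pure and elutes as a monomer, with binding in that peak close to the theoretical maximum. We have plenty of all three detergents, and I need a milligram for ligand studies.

Scale up in DDM with cholesteryl hemisuccinate. Your first two results would matter if no single detergent gave active monomers. In that case, I would combine Fos-choline-14 with a little CHAPS, never letting CHAPS exceed it by weight, to get dispersion from one and protection from the other. But your DDM peak is already pure, monomeric and active, so a mixture has nothing to repair.

Extract at the same membrane protein and detergent concentrations as in your pilot, increasing the volume to suit the larger batch. Clear the extract by ultracentrifugation, then run the affinity and sizing columns in the buffers you have already used. Keep the sterol, the salt and any stabilizing ligand unchanged, and increase the resin in proportion to the load.

Pool the monomer fractions and repeat saturation binding to confirm that specific activity has survived the change of scale. If you concentrate the pool, put a small aliquot back over the sizing column. Provided both checks match your pilot, go ahead with the ligand studies.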